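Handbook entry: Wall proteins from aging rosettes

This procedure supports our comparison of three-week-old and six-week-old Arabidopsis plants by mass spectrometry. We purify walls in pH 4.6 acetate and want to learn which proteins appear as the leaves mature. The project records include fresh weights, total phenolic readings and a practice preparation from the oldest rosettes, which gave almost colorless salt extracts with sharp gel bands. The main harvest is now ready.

A wall protein list comes from breaking cells, washing away their contents and identifying what salt releases from the remaining walls. Breakage also lets phenolics meet oxidizing enzymes. In mature Marchantia, this can blacken an acidic preparation despite dithiothreitol (DTT), and gel filtration cannot clear it. Such tissue needs 10 mM tris(2-carboxyethyl)phosphine (TCEP), 20 mM DTT and polyvinylpolypyrrolidone before grinding.

Total phenolic readings do not reveal that risk, but a practice extract does. Our oldest rosettes already give pale extracts and sharp bands, so follow the usual procedure without TCEP.

1. Prepare the same buffer as for the practice run, based on 5 mM sodium acetate at pH 4.6 with 0.4 M sucrose. Add fresh protease inhibitors to limit degradation. The low ionic strength helps wall proteins stay bound.
2. Blend washed leaves in ample buffer for 30 seconds at 4°C, and centrifuge at 30,000 g for 15 minutes. This opens the cells and collects their walls.
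3. Repeat in acetate with 0.6 M and then 1 M sucrose, because dense walls sediment while lighter material stays behind.
4. Rinse thoroughly with acetate on 25 µm mesh to remove sucrose and soluble contaminants.
5. Grind the walls in liquid nitrogen and lyophilize them, since a fine powder extracts more evenly.
6. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate. These salts release ionically held proteins, although covalently bound ones remain in the wall.
7. Pool and desalt each sample's extracts, because salt disturbs electrophoresis and mass spectrometry.
8. Confirm that replicates give distinct, matching SDS-PAGE bands, so that uneven handling is not mistaken for an effect of age. Then submit the samples.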